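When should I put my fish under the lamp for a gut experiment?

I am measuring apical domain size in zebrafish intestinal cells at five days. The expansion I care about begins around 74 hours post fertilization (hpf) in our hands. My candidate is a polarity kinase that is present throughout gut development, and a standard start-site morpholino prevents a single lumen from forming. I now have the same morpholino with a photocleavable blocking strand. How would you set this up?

Most people would illuminate at around 70 hpf, to leave early development alone for as long as possible. That stacks the experiment toward finding nothing. The freed morpholino must bind its target, and the kinase already in the cells keeps working until it is degraded. You may need close to a day for all that.

1. Subtract about 22 hours from the onset of your event. For you, 74 minus 22 gives 52 hpf. This choice matters more than anything below. Accept the overlap with lumen formation, since the remaining kinase will probably cover it for a while.

2. Anneal morpholino and blocking strand at roughly 1:1. Set the exposure by illuminating at 5 hpf until you reproduce the standard knockdown. Depending on the lamp, you might need about 20 minutes rather than 5–10.

3. Run groups at 46, 52, 58 and 64 hpf. Use the latest one that gives a strong apical defect with a single, continuous lumen. Fix some fish at 74 hpf and stain for the kinase, because normal cells tell you little if it is still there.

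4. Carry injected fish that never see the lamp through to fixation. Caging can leak over several days, and yours is a long experiment.

5. Confirm with a marker that the intestinal cells differentiate, and report their numbers beside the apical measurements. Knockdown can cost you differentiated cells, especially if you also target a redundant paralog.

6. If every effective time damages the lumen, apply an inhibitor of the kinase shortly before 74 hpf. It acts on existing protein, so it can work at an age when illumination fails.

Treat 22 hours as a first guess. It comes from sparse evidence in photoreceptors, where protein decay is the likely but unmeasured cause of the delay. Your pilot and stain will show whether the gut needs less.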